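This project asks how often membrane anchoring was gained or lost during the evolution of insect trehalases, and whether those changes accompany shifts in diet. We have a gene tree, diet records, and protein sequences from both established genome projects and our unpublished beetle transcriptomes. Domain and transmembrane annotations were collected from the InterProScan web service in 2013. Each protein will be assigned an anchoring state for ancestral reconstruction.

**Rationale.** Anchoring states will be recalculated before any reconstruction. Around 2013, the service could silently withhold transmembrane predictions for sequences identical to UniProt entries, reportedly owing to licensing. Novel sequences were unaffected. The archive could therefore suggest false losses in well-studied insects and false gains in our beetles, distorting any association with diet.

**Archived calls.** Every negative from a possible UniProt match will be recoded as "undetermined", regardless of its source. Domain matches will be retained.

**Primary prediction.** We will run TMHMM and SignalP directly on all original sequences with uniform settings. This is the principal safeguard, because it gives every lineage the same opportunity to show an anchor.

**Fallback.** Should InterProScan be our only option, we will disable precalculated lookup and verify that any local installation contains both predictors. Otherwise, each working copy will receive one documented conservative substitution outside the termini, hydrophobic segments and catalytic motifs. Header changes do not prevent recognition. Alignments and trees will use only unedited sequences.

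**Control.** The omission is a practical observation of unknown frequency and may not affect other versions. A known membrane protein from UniProt will be submitted in native and substituted forms. If only the latter shows helices, the workaround is required. A satisfactory control today will not validate the 2013 archive.

**State assignment.** Termini will be compared with homologs and transcripts, since truncation can imitate anchor loss. A C-terminal helix beyond the catalytic domain will support anchoring, while N-terminal helices will be assessed as possible signal peptides. "Predicted soluble" will require a complete sequence, a documented predictor run and no detected anchor.

**Evolutionary analysis.** Unresolved proteins will enter the reconstruction as missing data. We will count transitions and test their relationship to diet using only the revised states, and inspect any transition that coincides with the boundary between public and unpublished sequences.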